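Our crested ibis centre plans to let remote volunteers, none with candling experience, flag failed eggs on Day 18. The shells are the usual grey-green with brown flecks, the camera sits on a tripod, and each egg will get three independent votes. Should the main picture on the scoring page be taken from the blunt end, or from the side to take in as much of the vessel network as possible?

Best answer: Consider how much detail each choice asks people to recover through a flecked surface. Thin lines tend to be lost in visual clutter sooner than a broad division between light and dark, and a newcomer can't tell hidden from absent. Your shells and camera will probably conceal many vessels, so a page built around them would collect votes against living embryos. Three votes won't rescue you when everyone sees the same picture.

Use the blunt end, and ask about the rim of the bright air space, which is the best-supported sign in ibis. It stays crisp in life and smears as dead contents break down. Offer "sharp and smooth: alive", "blurred or vague: dead or infertile" and "unreadable", with Day 18 examples of known status. State that an egg without visible vessels may be alive. Volunteers will still disagree, so send flagged eggs to an experienced candler before discarding any.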